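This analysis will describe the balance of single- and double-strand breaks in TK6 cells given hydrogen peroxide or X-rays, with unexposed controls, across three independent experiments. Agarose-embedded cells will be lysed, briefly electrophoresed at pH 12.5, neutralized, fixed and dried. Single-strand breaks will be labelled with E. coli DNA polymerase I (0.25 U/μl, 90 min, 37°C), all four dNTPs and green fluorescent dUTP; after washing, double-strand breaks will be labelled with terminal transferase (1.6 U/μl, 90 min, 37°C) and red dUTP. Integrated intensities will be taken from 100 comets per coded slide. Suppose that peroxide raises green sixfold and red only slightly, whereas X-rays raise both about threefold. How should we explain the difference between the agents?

Both enzymes respond to extendable 3′-hydroxyl ends, so neither colour is inherently specific to one kind of break. Polymerase I needs a template and labels by nick translation or gap filling. Terminal transferase needs none and favours exposed ends. Because nick translation moves a nick without sealing it, leftover single-strand breaks could also acquire red label.

If red contained no information about double-strand breaks and merely reported those nicks, it should follow green for both agents. Peroxide, with the larger green response, would then give the larger red response. The opposite is supposed here, so cross-labelling may explain peroxide's slight red rise but cannot readily explain the contrast.

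Signal could also be hidden, since oxidative breaks often carry 3′-phosphate or phosphoglycolate ends that need processing before extension. Both agents produce such ends, however. They limit absolute counting, but would have to conceal peroxide's double-strand breaks very selectively to create this pattern.

The likeliest explanation is therefore the spatial distribution of damage. Peroxide generates hydroxyl radicals through metal-catalysed reactions, producing mostly isolated lesions that rarely coincide on opposite strands. X-rays deposit energy in clusters of ionisations that can cut both strands within a helical turn or two, giving a greater proportion of double-strand breaks. The equal threefold rises do not imply equal numbers, because each colour has its own baseline and labelling yield. Single-strand breaks should still predominate after X-rays, by roughly twenty to forty to one.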